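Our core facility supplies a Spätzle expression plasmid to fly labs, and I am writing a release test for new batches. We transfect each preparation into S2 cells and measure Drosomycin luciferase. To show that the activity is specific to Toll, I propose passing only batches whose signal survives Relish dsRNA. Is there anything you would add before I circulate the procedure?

Relish knockdown is the conventional specificity check, but it could fail your good batches. Spätzle-driven Drosomycin induction in S2 cells requires Relish alongside Dorsal, without needing upstream Imd components.

Instead, pass batches whose induction collapses with MyD88 dsRNA and survives Kenny dsRNA. Prove that the Kenny reagent works by suppressing Attacin A induction by heat-killed E. coli. Investigate stray Imd stimulation if it lowers the Spätzle signal too. Experience varies across labs, so try all four knockdowns with a trusted batch before fixing your acceptance limits.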